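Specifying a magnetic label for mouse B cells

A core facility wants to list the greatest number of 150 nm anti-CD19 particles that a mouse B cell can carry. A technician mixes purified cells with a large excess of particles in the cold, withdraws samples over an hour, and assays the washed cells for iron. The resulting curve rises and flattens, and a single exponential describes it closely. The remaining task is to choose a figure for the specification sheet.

The asymptote should be listed only as an apparent plateau at that dose, since capacity may be two or three times higher. Uptake can stall with about 95% of the particles still free. One explanation, not directly verified, is that only a minority carry enough well-oriented antibody to attach readily. Once these are spent, waiting achieves little.

Capacity is measured by renewing the suspension. Give a million cells 70,000–200,000 particles each in 100 µL of cold PBS with BSA. Hold them at 4°C for 30 minutes, mixing gently every 10 minutes. Centrifuge at 300 × g for 10 minutes, discard the liquid, and resuspend with unused particles. Carry parallel tubes through one to five such rounds, wash twice, and measure iron against particle standards containing cells. Treat CD19-negative cells identically, because background also accumulates.

The figure to list is the load that further rounds no longer raise. Three rounds is a reasonable expectation, but it rests on limited evidence from human cells, so let the mouse series decide. A single incubation matched for total dose and time will show whether renewal itself helps.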